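Calcium imaging should reveal how astrocytes of different genotypes respond to ATP. Yet washing immortalized astrocytes into serum-free saline lifts APOE3 responses to APOE4 levels within minutes, probably because lipoproteins are removed, and a real difference disappears.

Ribosome-stalling drugs are meant to preserve a protein's association with ribosomes until it can be measured. Prolonged, heavy dosing can instead weaken the signal, probably because the cells stop initiating translation. In both methods, preparation changes the property under study.

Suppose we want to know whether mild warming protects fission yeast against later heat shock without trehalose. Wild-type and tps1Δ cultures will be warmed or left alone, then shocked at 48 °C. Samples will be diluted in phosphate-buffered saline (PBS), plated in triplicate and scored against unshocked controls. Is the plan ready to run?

Here too, living cells pass through a supposedly neutral step that could affect some groups more than others. Dilution corresponds to the wash or drug, and colony number to the signal. Any cells it kills would be blamed on heat or vanish from the controls, so protection could be exaggerated or hidden.

The plan needs a pilot. Lactate-grown *Candida albicans* tps1Δ cells lose viability within 20 minutes in PBS, apparently from hypoosmotic shock, which makes this mutant suspect too. Normalization cancels such losses only if shocked and unshocked cells suffer equally. Dilute each strain, under every treatment, into PBS, growth medium and 1 M sorbitol. Hold for 20 minutes or your longest handling time, plate, and divide by the growth-medium count. Keep PBS only if recovery is unaffected throughout. Otherwise use sorbitol for both strains, provided it recovers them well.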